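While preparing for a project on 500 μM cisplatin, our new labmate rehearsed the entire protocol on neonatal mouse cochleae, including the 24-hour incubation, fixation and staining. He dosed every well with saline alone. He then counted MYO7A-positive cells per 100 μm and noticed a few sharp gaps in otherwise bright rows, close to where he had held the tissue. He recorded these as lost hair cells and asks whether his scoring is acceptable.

These wells received only saline, so his MYO7A counts can stand. The marker becomes misleading after about a day in high-dose cisplatin, when intact hair cells can stop staining, probably because they make too little protein. Nothing in this rehearsal would have that effect, and in untreated tissue MYO7A counts agree with counts based on structure. Sharp gaps among bright neighbors are reasonably read as lost cells, most likely from the forceps. He should keep the scores as recorded and grip the tissue farther from the sensory epithelium next time.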